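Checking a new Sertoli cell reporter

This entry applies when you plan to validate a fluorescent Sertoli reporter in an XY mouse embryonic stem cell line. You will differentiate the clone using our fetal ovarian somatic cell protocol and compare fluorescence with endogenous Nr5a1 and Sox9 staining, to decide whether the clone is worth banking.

1. Modify the protocol, because XY cells otherwise develop female-like, even with extra FGF9, and a good reporter could stay dark.
2. Preserve the opening two days of 14 μM CHIR99021, since Nr5a1 induction depends on WNT.
3. Add 20 μM IWR1 on day 4 after aggregation, because this WNT inhibitor promotes male fate.
4. Compare Nr5a1-positive cells with vehicle controls on day 8, as support for the recipe in additional lines is only qualitative.
5. Judge the reporter only after Amh has risen and Foxl2 has fallen. Failing that, check Nr5a1 induction and IWR1 dosing before discarding the clone.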